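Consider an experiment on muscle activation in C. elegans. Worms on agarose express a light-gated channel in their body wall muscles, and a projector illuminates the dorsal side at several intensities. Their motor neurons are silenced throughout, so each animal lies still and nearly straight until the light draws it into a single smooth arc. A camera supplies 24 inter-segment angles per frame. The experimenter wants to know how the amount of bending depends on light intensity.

Summed absolute angles can mislead when an animal is crawling. Its posture then contains both a travelling wave and turning bends, and a rise in one can conceal a fall in the other. Such recordings call for separating the two before judging a response.

These animals, however, have silenced motor neurons and produce no travelling wave. The evoked arc has no undulation to trade against, so the ordinary total is the appropriate measure.

For each frame, calculate B = Σ|θᵢ|, where θᵢ is the angle at joint i. Subtract the mean of B just before illumination from its mean once the arc has settled. Let the body relax between pulses, and discard frames in which the midline was traced incorrectly. Average repeated pulses within each worm, then plot the change against intensity, treating worms as the replicates. Include animals lacking the channel to control for the light itself.

The resulting curve can be read directly. Where it levels off, additional light is producing no further detectable bending.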